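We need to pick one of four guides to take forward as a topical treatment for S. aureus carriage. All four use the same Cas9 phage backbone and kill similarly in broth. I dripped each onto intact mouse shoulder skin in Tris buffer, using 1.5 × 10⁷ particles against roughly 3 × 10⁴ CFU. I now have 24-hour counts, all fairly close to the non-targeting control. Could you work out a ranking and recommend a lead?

I would hold off on choosing, because ranking these counts may only rank noise. Small liquid doses dry on skin within some 15 minutes, and bacteria probably need to remain hydrated well beyond adsorption to express the payload. Good and poor guides can thus look equally inactive, even at your MOI of 500.

Rerun the comparison with the sites kept moist. Find a sterile hydrogel without antimicrobial ingredients, and check phage activity and bacterial survival in it. For each shoulder, add 10 µL at 1.5 × 10⁹ particles/mL to about 40 µL of gel and spread it from edge to edge. Time how long it stays wet, and thicken the layer for all animals if that is shorter than broth killing takes.

Experience with this approach is limited, so begin with one guide and the non-targeting phage, each in gel and in buffer. If killing emerges, test all four in gel, alongside non-targeting and gel-only controls. Score each as non-targeting mean log₁₀ CFU minus its own, and name a lead only if its advantage exceeds the uncertainty.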